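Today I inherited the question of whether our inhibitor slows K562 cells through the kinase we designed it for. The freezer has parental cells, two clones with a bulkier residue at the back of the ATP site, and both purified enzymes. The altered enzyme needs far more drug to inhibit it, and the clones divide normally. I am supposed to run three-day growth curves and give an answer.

I could just calculate R = EC50(mutant)/EC50(wild type), but what would a value near one mean? Normal division does not prove normal catalysis. A sluggish gatekeeper mutant might be propped up by another kinase, and if our drug blocks that one, resistance could disappear.

So I will thaw the enzymes first and measure phosphate transfer to a separate substrate, without inhibitor and corrected for enzyme amount. I will also profile likely backups, beginning with coexpressed paralogs that have small gatekeepers.

My plates need four compounds: ours, a selective backup inhibitor, another target inhibitor that the mutant resists but that misses the backup, and an unrelated drug. I will repeat until intervals on log R resolve 1.5-fold differences.

Resistance confined to target inhibitors would support our mechanism. Extra sensitivity confined to backup-hitting compounds would suggest compensation and leave the mechanism unsettled. No shift with a weak enzyme settles nothing either. Since compensation has only been inferred for one kinase, I would check it by restoring full activity and looking for the hypersensitivity to go.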